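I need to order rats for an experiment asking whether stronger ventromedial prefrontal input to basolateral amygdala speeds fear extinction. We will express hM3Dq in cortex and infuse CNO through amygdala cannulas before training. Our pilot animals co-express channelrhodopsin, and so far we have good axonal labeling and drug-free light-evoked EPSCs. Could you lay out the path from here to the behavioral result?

A rushed experiment would credit any change in extinction to a stronger pathway when you might have weakened it. Although hM3Dq excites cell bodies, activating it on these terminals can suppress transmission. Provisionally expect slice EPSCs to fall to about two-thirds of baseline. That expectation rests on little evidence, findings vary among labs, and it may not hold in living animals. Check the direction before ordering the cohort.

1. Use your remaining pilot rats, and prepare controls with only channelrhodopsin in the same projection. Allow about six weeks for expression.
2. Cut amygdala slices that exclude prefrontal cell bodies. Record at −70 mV in picrotoxin, adjusting the light for submaximal EPSCs of about 100 pA. Give paired pulses, 50 ms apart, every 30 seconds. Staining for c-Fos cannot replace this because it does not measure release.
3. Collect five minutes of steady baseline, wash in 10 μM CNO, and average the final five minutes. Compute percentage change as 100 × (CNO − baseline)/baseline. Make the test two-sided.
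4. Divide the second amplitude by the first to obtain the paired-pulse ratio. A reduced first response with an increased ratio points to less release. Verify that CNO leaves both measures unchanged in controls.
5. Compare predrug ratios across groups, since an effect of receptor expression alone is possible, though unproven.
6. Keep the cannula design as an activation experiment only if transmission increases. Otherwise, consider stimulating the terminals optogenetically or activating the cell bodies of retrogradely targeted neurons. Either needs its own validation and may engage collaterals.
7. For a chemogenetic extinction experiment, run receptor and control rats with both CNO and vehicle. Measure locomotion, because altered movement can masquerade as altered freezing.

Your order should wait for step 6, which determines whether this design can answer your question at all.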